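A plant biologist who exchanges an immune receptor's recognition domain would naturally expect it to let go of the protein it formerly detected. Yet the two may still be recovered together from leaf extracts, even with the domain deleted. Other parts of the receptor sustain the association, disguising a successful exchange.

Cell biologists face the same difficulty with a fragment of Alix, a protein that attaches to one partner in two places. A mutation aimed elsewhere destroys one attachment, but the other keeps the binding test positive, and the mutation appears cleaner than it is. Each test accepts either of two contributions, and so overlooks the loss of one.

**Worked case**

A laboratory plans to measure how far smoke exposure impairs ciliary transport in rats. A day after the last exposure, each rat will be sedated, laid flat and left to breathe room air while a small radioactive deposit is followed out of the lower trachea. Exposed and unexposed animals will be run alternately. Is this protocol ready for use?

Disappearance of tracer is another signal to which more than one process can contribute, so whichever is spared may hide the one that is harmed. The cilia are the lost attachment, and outgoing breath may be the one that remains. If so, the injury will be underestimated.

Anesthetized mice with motionless cilia can clear tracer at about four fifths of the normal rate. Laboratories disagree on this, and its extension to rats needs testing. Airflow also does little extra in healthy mice, which rules out subtracting a standard amount.

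Unlike a protein contact, breathing can be removed without making a mutant. Before the main experiment, add exposed and unexposed groups that receive tracer immediately after euthanasia, lying horizontal at 37°C. Start imaging within 30 seconds and fit the initial slopes. Unexposed rats should keep most of their live clearance; otherwise, look for cooling, delay or cannula damage. If they keep it while exposed rats fall further behind, breathing was concealing damage, and the main comparison should be made after euthanasia.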